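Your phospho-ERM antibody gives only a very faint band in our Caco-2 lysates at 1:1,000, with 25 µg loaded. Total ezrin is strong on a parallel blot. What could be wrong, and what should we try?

The likeliest cause is dephosphorylation during harvest, since ERM phosphorylation turns over rapidly. Rinse once and lyse directly in hot SDS sample buffer with phosphatase inhibitors. This also recovers cytoskeleton-bound phospho-ERM, which mild lysis can leave in the pellet.

Alongside, run cells treated with 50 nM calyculin A for 10 minutes, collecting any that detach. Block in 5% BSA/TBST, since milk can interfere, and incubate the primary overnight at 4°C. Expect bands around 75 to 80 kDa.

If the untreated band recovers, your preparation or blotting conditions were responsible. If only the calyculin lane is strong, basal phosphorylation is low, so try 40 µg and 1:500. If both stay faint with fresh secondary and substrate, suspect the antibody and request a replacement.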